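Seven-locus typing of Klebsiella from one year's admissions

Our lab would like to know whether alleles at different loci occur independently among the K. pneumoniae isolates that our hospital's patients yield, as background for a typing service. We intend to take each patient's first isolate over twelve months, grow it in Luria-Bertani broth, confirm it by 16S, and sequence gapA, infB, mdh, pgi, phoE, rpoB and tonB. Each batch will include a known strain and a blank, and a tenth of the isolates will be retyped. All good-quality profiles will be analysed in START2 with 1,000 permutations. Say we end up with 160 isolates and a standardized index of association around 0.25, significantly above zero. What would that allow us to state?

The index of association was developed for multilocus profiles from population samples. It asks whether the number of loci differing between pairs of isolates varies more than it would with independently assorted alleles. Inferring recombination from it assumes one population, sampled without overrepresenting recently expanded clones.

A hospital collection may well lack that property. Taking first isolates removes repeat sampling of patients, but transmission and globally successful lineages still produce repeated sequence types, and these could account for much of a value of 0.25. That would undermine a claim that the species rarely recombines. The question here, however, concerns the isolates this hospital's patients yield, and repeated clones are a real feature of that population which the typing service will encounter.

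The assumption of a single species also deserves thought, since 16S poorly separates K. pneumoniae from K. variicola and K. quasipneumoniae. Their distinct alleles would add association, but the index scores only match or mismatch, and unrelated K. pneumoniae already differ at most loci. A typical minority of these relatives would add, roughly, a few hundredths, well short of 0.25, and the locus sequences would identify them.

The lab could therefore state that alleles at the seven loci are not independent among its patients' K. pneumoniae isolates, as identified, over that year, with significant linkage disequilibrium (standardized index about 0.25, n = 160). Profile frequencies should consequently be taken from observed sequence types, rather than by multiplying allele frequencies. The result does not establish the cause of the association or a species-wide recombination rate.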